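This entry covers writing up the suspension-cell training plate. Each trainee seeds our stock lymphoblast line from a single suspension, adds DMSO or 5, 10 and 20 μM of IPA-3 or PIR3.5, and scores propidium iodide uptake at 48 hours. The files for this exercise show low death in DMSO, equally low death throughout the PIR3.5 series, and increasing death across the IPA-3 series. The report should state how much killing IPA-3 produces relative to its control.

The dead cells in each well arise from ordinary culture losses plus whatever the added compound does. PIR3.5 overstates the background when it has toxicity of its own, and in some lines, notably HL-60, it can be deadlier than IPA-3. On this plate it tracks DMSO at every dose, so the standard comparison applies.

1. Apply the same gates to all wells and average the replicates, so that differences reflect treatment.
2. Plot all three treatments together, because the overlap of PIR3.5 and DMSO shows readers that the control is valid here.
3. Subtract PIR3.5 death from IPA-3 death at each dose, and report the difference with its uncertainty. No replacement control is needed, since the isomer adds no detectable killing.
4. State the line, seeding density and duration, because control behavior and intracellular exposure can differ under other conditions.
5. Conclude that IPA-3 kills these cells and that toxicity shared with its isomer is an unlikely explanation. Stop there, because assigning the death to PAK requires an independent way of suppressing it.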